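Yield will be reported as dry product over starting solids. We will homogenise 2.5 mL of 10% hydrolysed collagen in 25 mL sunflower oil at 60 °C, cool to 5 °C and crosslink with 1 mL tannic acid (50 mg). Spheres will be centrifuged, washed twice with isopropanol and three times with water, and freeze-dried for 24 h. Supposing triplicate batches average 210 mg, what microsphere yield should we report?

My balance responds to anything that survives washing and drying, so I need to account for what goes in and what could stay. Taking 10% as weight per volume, I have 250 mg of collagen plus 50 mg of tannic acid, or 300 mg of starting solids. The tannic acid belongs in the denominator because it becomes part of the product.

Could oil be supplying some of the mass? I start with about 23 g, and neither water nor freeze-drying will remove it. I would need 15 mg left behind to inflate the yield by five percentage points. But centrifugation removes the bulk, and isopropanol dissolves enough oil to deal with the remaining film. If roughly half a gram stays with the pellet and each generous wash removes about 95%, only a milligram or so remains. The spheres also form as water droplets in oil, so the oil is mostly outside them and accessible to solvent. With the pellet properly resuspended, I expect an error of around a percentage point.

Residual water also registers as product. Freeze-dried protein typically retains a few percent, but so does the starting powder, so the errors partly cancel and would not change my reading.

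What would I see if no insoluble particles had formed? Free collagen and tannic acid would largely leave in the three water washes, and I would recover a trace or a greasy smear. That could hardly pass for 210 mg of dry powder. A glance under the microscope will confirm the particles' shape, which weighing cannot tell me.

I would report a microsphere yield of 70%, calculated as 210 mg divided by 300 mg of collagen plus tannic acid, with the standard deviation of the three batches.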